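The balance beam is meant to expose poor coordination in mice. Yet I read that a mildly impaired mouse can crawl across about as fast as a healthy one walks. Even when crossing style is scored, differences may show only on intermediate beams, plausibly because the narrowest are too hard for everyone.

So a score that accepts any means of success can conceal the loss of one.

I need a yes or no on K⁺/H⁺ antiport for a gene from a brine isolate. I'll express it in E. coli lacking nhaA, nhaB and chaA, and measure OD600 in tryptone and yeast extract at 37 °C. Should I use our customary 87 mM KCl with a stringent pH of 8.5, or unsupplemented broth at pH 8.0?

OD600 is my stopwatch, and the host has its own version of crawling. Given extra potassium, it grows at pH 8.0 unrescued, probably using leftover transporters. Countering that with pH 8.5 resembles choosing the narrowest beam: real positives can fail too, and I might discard a good gene.

I can't watch how a culture succeeds, so I must remove the alternative. I'll omit KCl, buffer at pH 8.0 with 100 mM HEPES–Tris, avoid NaCl, KOH and NaOH, and read 24 hours after a 1% inoculation. I need a known K⁺/H⁺ antiporter to rescue where empty vector and a Na⁺(Li⁺)-only antiporter don't, with every strain growing at pH 7.0.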